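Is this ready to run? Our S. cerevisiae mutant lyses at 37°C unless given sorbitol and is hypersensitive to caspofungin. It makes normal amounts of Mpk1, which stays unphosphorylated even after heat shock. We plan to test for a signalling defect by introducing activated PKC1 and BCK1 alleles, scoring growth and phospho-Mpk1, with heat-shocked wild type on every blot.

A failed antibody is the obvious worry, and your wild-type lane covers that.

Your growth tests do share one readout, wall stress, and tests with a common dependency can mislead together. In eye scans, a polarization artifact can put the same false gap in every viewing plane. The yeast version is that trapped glycerol raises turgor, producing lysis and drug sensitivity that get blamed on a weak wall.

But that explanation involves a working stress pathway, which keeps Mpk1 phosphorylated while the cell fortifies its wall. Your mutant can't activate Mpk1 even when heated. Extra pressure doesn't account for that, and signalling is the right place to look first.

Go ahead. Compare each allele with empty vector, at permissive temperature and at 37°C without sorbitol. Restored phosphorylation and growth would suggest that the defect lies at or above the activated step.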